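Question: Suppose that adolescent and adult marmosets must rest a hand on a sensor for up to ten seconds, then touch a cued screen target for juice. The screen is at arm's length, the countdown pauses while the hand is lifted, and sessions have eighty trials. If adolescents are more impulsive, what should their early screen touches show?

Model answer: A touch requires an impulse to be carried all the way through. Any readout with such a threshold loses real events that fall short. Some retinal neurons survive a toxin driven by a gene that they do express, probably because weak expression makes too little to kill. Likewise, an abandoned reach leaves the screen untouched, so touches may show little age difference and wrongly suggest equal restraint.

Incomplete responses should be a main measure alongside touches. In rats they are several times commoner than completed ones and can uncover missed differences, particularly at long holds. Whether marmosets follow suit needs checking. Count pre-cue lifts with a quick return and no touch, verify them on video, and compare both rates per trial at predefined short and long holds.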